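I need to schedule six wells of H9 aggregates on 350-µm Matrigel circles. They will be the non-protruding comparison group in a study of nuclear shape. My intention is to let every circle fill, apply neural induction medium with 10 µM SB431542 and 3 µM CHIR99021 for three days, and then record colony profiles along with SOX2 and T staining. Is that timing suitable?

Yes, it is. Filling the circles before induction causes trouble when you want central protrusions, because confluent colonies mostly round up into domes. These wells are your non-protruding comparison, so domes are just what you need. They should usually keep a SOX2-positive middle and a T-positive border too, which means the profiles you plan to record are what will establish their shape.

Go ahead and induce at confluence, change the medium daily, and take side views on day three as planned.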